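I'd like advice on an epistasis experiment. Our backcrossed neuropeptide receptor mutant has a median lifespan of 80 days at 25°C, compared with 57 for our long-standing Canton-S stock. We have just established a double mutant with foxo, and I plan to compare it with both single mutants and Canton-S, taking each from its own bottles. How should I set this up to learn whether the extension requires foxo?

First establish that there is an extension to explain. Eighty days is within reach of healthy wild types, and 57 does not certify your control. Many normal-looking stocks carry Nora virus, which in a control could account for your whole 40% gain. In the double mutant, it could mimic dependence on foxo. Its cost is not firmly established, so measure survival again in clean flies.

Age all four stocks for three weeks and assay them by RT-qPCR, including known positive material and a host reference transcript. Should any carry virus, treat eggs from all four with 3% bleach for three minutes, then wash twice for a minute in distilled water. Let fresh food restore their bacteria, and never transfer feces from untested Canton-S.

Give them at least two generations and test again before collecting. Routine flipping appears to spread infection, so handle them apart and assay old flies from each run.

Run at least three independent cohorts. If the receptor mutant still outlives Canton-S, test the receptor-by-foxo interaction by two-way ANOVA on cohort medians, correcting the follow-up comparisons.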